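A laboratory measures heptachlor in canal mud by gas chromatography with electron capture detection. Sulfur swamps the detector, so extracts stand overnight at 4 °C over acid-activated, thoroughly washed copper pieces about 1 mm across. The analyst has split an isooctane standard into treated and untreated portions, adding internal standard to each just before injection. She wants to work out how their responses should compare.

Each peak area is proportional to the amount injected. Dividing by the internal standard's area cancels differences in volume, giving:

Recovery (%) = 100 × treated area ratio / untreated area ratio.

Any cleanup loss happens in the vial, so the reasoning is the same for any detector.

As a simple model, suppose that loss is first order and proportional to copper surface area A in solvent volume V. After time t, the surviving fraction is exp(−kAt/V), where k is a rate constant. Spheres of total mass m, density ρ and diameter d have A = 6m/(ρd). Particles twenty times wider therefore offer one twentieth of the surface, which can turn near-total destruction into a small loss.

Thus the familiar warning that fine copper powder degrades heptachlor, malathion, ethion and diazinon is a poor guide to millimeter granules. Her practical starting estimate should be 85–90%, and tetrabutylammonium sulfite is unlikely to be gentler overall.

Surface area is only the probable explanation, since washing and cold may also contribute. She should verify recovery in triplicate, then in spiked mud extract, subtracting native heptachlor.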